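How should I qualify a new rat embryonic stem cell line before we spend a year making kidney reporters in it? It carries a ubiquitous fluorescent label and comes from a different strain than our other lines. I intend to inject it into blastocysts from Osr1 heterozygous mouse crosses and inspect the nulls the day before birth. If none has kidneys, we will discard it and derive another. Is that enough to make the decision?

In this host, the embryos with enough rat cells to make kidneys are also those at risk of dying early. With established lines, rescue requires more than about 30–40% rat cells in the tail. Highly chimeric embryos fail to develop past E14.5, and heart defects are suspected. Your test could therefore reject a good line by examining only its weakest chimeras.

A different strain may shift both the contribution needed and the timing of losses, so I would qualify it this way.

1. Take a few litters at E13.5, a stage at which rescued kidneys can be recovered, and one or two at about E15.5.
2. For every embryo, write down whether it is alive, its host genotype and its kidney count.
3. Dissociate the tail and measure the fluorescent fraction by flow cytometry. Tail follows rat contribution to the kidney better than lung does.
4. Graph kidney count against that fraction for each genotype and age. Keep the non-null chimeras in the analysis, as they occasionally have fewer than two kidneys at any rat contribution.
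5. Test some rescued kidneys by species-specific RT-qPCR. Expect Six2 and Ret to be overwhelmingly rat, with mouse Foxd1 remaining in the stroma.
6. Place other E13.5 kidneys on 0.4 μm polycarbonate filters in DMEM with 10% fetal bovine serum. After five to seven days, stain for WT1, PAX2 and LTL. This assesses early nephron and tubule differentiation without testing function.

Adopt a later endpoint only if rescued nulls turn up alive in the older litters. If none of your nulls exceeds 30–40%, missing kidneys tell you to obtain stronger chimeras. Start the reporter work if the line gives confirmed rat kidneys, and keep it in the freezer at least until you have examined several E13.5 nulls above that range.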